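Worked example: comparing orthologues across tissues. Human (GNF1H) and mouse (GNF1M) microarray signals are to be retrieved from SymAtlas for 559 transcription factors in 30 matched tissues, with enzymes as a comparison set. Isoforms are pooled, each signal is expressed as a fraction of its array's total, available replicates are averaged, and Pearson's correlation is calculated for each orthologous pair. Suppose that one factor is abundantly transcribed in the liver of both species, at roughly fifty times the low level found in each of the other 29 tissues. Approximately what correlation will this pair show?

The correlation will be close to 1, probably about 0.99. Pearson's coefficient is dominated by large departures from the mean, and both species have their only large departure in liver. Microarray signals are noisy, but noise would have to rival that peak to imitate divergence. Taking the low level as 1 and liver as 50, the peak contributes roughly 2,300 to each profile's sum of squared deviations. Even scatter as large as the baseline itself adds only about 30 across the other tissues, giving a correlation of roughly 2,300/2,330. An error in the peak's height matters little, because the coefficient ignores overall scale. The pair will show clearly conserved, liver-specific expression.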